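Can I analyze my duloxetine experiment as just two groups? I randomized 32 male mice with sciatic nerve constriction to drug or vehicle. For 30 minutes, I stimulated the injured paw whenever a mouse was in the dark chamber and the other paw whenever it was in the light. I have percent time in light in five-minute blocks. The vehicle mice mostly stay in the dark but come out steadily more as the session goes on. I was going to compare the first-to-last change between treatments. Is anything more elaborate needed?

Your two-group comparison is fine. Collapsing this kind of data by treatment causes trouble when the groups contain both sexes and the controls of one sex never develop avoidance. Those animals give the drug nothing to reduce, so they dilute its apparent effect. Your mice are all male, and the rising vehicle curve you describe therefore already belongs to the only sex you tested.

Go ahead and calculate last block minus first block for each mouse. Report the difference between the duloxetine and vehicle means with its confidence interval, for example from Welch's t procedure. A smaller change under duloxetine indicates less avoidance. Plot the individual curves alongside it, and use a mixed model with treatment, block and their interaction if you want to describe the whole time course.

As usual, look at chamber crossings for signs of sedation, bearing in mind that they can vary with time in light. Withdrawal thresholds will help you judge whether sensory analgesia could be contributing. State your conclusion as applying to males.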